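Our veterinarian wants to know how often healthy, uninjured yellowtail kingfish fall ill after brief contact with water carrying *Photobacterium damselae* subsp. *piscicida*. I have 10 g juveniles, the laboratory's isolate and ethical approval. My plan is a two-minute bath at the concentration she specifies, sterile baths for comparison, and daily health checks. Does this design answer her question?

Short baths cause trouble when a trial needs plenty of sick controls. This bacterium crosses the skin and mucus of small kingfish poorly, so survival stays relatively high. For a vaccine trial, I would make a 1–2 mm tail cut under anesthesia and then titrate the dose.

But she is asking about uninjured fish. Their barrier is part of what I am measuring, and low mortality would be a valid answer. Cutting would change the question. I will bathe them uncut, confirm illness by culture, and report the proportion affected.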